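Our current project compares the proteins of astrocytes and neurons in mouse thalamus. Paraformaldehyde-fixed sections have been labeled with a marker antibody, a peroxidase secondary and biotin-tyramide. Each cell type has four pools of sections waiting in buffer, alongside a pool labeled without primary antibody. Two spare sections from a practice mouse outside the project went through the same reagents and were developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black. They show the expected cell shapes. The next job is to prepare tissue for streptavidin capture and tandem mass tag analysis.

The usual practice is to leave stained tissue out of the preparation, which needlessly costs precision when that tissue is one of the replicates. A replicate developed with ABC and Deep Space Black can still be enriched after hot SDS lysis, so it should be kept and compared with its unstained partners. Here the stained sections came from a practice mouse and belong to neither group. Proceed as usual.

1. Photograph and file the practice sections. They document that the reagents worked, and leaving them out costs no replicate.
2. Sonicate each project pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. Fixed tissue needs harsh extraction.
3. Clarify, equalize protein, reduce and alkylate, so that every capture starts from comparable material.
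4. Dilute to 2% SDS, bind to streptavidin beads, wash and digest on the beads. This enriches the labeled proteins.
5. Give each pool, including the control, its own randomized tag channel, so that channel does not track cell type.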